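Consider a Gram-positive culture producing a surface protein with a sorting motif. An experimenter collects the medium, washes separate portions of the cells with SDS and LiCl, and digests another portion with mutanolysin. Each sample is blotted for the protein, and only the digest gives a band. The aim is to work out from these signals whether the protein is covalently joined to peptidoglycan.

Divide the exported protein into four pools: free (F), washable (W), covalently anchored (C), and non-covalently held but wash-resistant (R). The medium reports F, and the washes report W. Digestion removes the support for all wall-held protein, so ideally its signal is D = W + C + R.

Blank medium and wash lanes set F and W near zero, leaving D = C + R. One measurement cannot fix two unknowns, and C = 0 fits as well as R = 0. The observation thus establishes only tight association.

We need a condition that eliminates C. Remove every sortase, or disable the motif, and repeat all fractions at equal cell equivalents (optical density × volume). Protein that would have been anchored must now enter other pools or be degraded. A rise in F or W therefore supports sortase-dependent or motif-dependent anchoring. Some may enter R, so D need not vanish.

If nothing changes, either C was always zero or it became R. Separating those cases requires testing retention on SDS-boiled purified walls or, for direct proof, detecting the linked peptide by mass spectrometry.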